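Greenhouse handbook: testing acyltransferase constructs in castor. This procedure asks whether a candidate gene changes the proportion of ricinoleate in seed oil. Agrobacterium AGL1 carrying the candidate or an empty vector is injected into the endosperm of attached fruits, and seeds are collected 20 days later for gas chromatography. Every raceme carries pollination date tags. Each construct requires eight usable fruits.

A day-five check makes early injection look workable, yet seeds treated 20–30 days after pollination nearly all abort before collection.

1. Inject at about 40 days, because oil synthesis is fastest and enough seeds survive. Dissect spares first, since this timing has limited support.
2. Use an optical density of 0.2 and pierce a second hole to relieve pressure.
3. Treat at least 20 fruits per construct, because you should still expect 50–60% to abort. Add more if some survivors will lack expression.
4. Score survival at harvest, because losses accumulate.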